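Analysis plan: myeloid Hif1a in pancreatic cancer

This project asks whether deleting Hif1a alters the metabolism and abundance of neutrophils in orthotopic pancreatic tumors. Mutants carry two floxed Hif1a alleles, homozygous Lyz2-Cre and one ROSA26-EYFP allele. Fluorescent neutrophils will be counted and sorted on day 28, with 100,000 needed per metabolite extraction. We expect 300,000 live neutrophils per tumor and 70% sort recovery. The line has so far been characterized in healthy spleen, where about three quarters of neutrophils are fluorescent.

Assumptions. The splenic rate will not determine cohort size, because Lyz2-Cre labeling can be much poorer within tumors, even in homozygous animals. Reasonable starting fractions for mammary tumors are 0.2 for neutrophils and 0.5 for monocytes, macrophages and CMD11b-independent subsets should not be assumed to match; among dendritic cells, the 0.5 figure covers only CD11b+ cells. These values reflect a single model and reporter, and laboratories do not all agree, so we must measure our own in the pancreas.

Pilot. On day 28, we will collect tumor, blood and lung from both genotypes. Each population will be defined by surface markers before its EYFP-positive fraction is read against a Cre-negative tumor-bearing control. Almost complete alveolar macrophage labeling will establish that the driver and reporter function, however low the tumor values are.

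Animal numbers. Yield per mouse equals live target cells × labeled fraction × sort recovery. Mice per extraction equals 100,000 divided by that yield, rounded up. A fraction of 0.2 would give 42,000 cells and require three mice, whereas the splenic rate would suggest that one suffices. Final numbers will use each genotype's pilot values.

Recombination. Genomic DNA from sorted positive and negative cells will be tested at the reporter locus to distinguish failed excision from faint fluorescence. Hif1a deletion will be assayed separately, because one locus does not guarantee another.

Comparisons. Metabolites will be compared between EYFP-positive mutant neutrophils and EYFP-positive neutrophils from Hif1a wild-type controls with identical Cre and reporter copy numbers. Conclusions will be restricted to this possibly unrepresentative subset. Total neutrophil abundance will be measured with surface markers alone.

Interpretation. If neutrophils are poorly targeted yet change in number, the cause may lie in better-targeted cells such as macrophages. We will test this by depletion or adoptive transfer before claiming an effect intrinsic to neutrophils.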